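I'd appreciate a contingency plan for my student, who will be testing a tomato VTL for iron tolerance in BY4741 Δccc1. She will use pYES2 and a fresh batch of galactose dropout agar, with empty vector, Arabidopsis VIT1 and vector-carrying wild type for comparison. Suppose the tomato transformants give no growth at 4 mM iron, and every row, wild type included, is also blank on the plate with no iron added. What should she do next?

Have her check the medium and the cells first. Background becomes a concern when healthy transformants show no rescue on high iron: Medicago VTL4 and VTL8 fail that test in BY4741 while partially rescuing DY150 Δccc1. In your scenario even wild type fails without added iron, so the plates have not tested rescue at all.

She should streak the same cultures on rich medium, on a trusted batch of glucose medium lacking uracil, and on the new galactose agar.

If nothing grows on rich medium, she needs fresh cultures and a look at how they were handled. If they grow there but fail on both selective plates, she should check the transformation and the supplements. BY4741 needs histidine, leucine and methionine, so the wrong dropout mix can stop every row. If only the galactose plates fail, she should remake them, checking the sugar, nitrogen base, supplements and pH.

Keep the present strain while she fixes the fault, and repeat the iron test once all the controls grow on the plain plate.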